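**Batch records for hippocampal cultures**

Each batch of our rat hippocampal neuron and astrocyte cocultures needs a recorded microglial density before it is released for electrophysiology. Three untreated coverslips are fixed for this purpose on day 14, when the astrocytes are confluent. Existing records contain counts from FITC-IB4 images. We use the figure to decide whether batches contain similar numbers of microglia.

1. Permeabilize, block, and incubate with rabbit anti-Iba1 overnight at 4°C, initially at 1:800. Iba1 reveals microglia of either shape, whereas IB4 can leave ramified cells hidden among astrocytes. Untreated cultures are especially vulnerable, so a batch rich in microglia could look nearly free of them.
2. Follow with a Cy5 secondary for one hour, DAPI, and FITC-IB4. Include calcium in the lectin buffer, because binding requires it.
3. Photograph at least ten random fields per coverslip with unchanged settings. Keep the lectin channel off while selecting them, since bright cells attract the eye.
4. Record all nucleated Iba1-positive bodies per square millimeter. Base batch decisions on this value, because it does not depend on cell shape.
5. Separately record the share that are round and IB4-bright, since equally populated batches can differ in state.
6. Before trusting older records, score the lectin alone and determine what proportion of round and ramified Iba1-positive cells it found. The concern comes from qualitative staining of cortical cultures, and its size in ours needs measuring.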